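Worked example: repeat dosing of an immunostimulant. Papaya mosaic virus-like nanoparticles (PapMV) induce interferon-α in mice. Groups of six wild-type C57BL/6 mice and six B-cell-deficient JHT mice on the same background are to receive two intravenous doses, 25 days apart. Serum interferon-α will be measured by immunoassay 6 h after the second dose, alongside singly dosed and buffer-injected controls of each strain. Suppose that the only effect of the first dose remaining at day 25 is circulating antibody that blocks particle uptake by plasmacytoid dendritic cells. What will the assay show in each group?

Let's follow the particles. On a first exposure, plasmacytoid dendritic cells take up PapMV, sense its RNA through TLR7 and release interferon-α within hours, so a 6 h sample should catch the response. That burst is long gone by day 25. Wild-type mice have meanwhile made antibody against the particles, while JHT mice cannot.

We should ask whether JHT mice might differ because they lack B cells themselves. B cells help organise the splenic marginal zone, where blood-borne particles are captured, so the size of the first response could differ between strains. But we have singly dosed controls for each strain, which let us compare the second response with its own baseline. To spoil that comparison, the missing cells would have to nearly abolish the JHT response or alter some other lasting effect of the first dose. The former is unlikely because these mice retain plasmacytoid dendritic cells and TLR7, and our supposition excludes the latter.

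We might also wonder whether antibody could increase the response by delivering particles through Fc receptors, as some RNA-containing immune complexes do. Here, though, we have specified that it blocks uptake by the main interferon-producing cells, so the effect runs downward.

We therefore expect buffer-injected mice of both strains to be at or near the detection limit, and singly dosed mice of both strains to show clear interferon-α induction, though not necessarily to the same level. Twice-dosed wild-type mice will give much less than singly dosed wild-type mice, approaching buffer values if the block is complete. Twice-dosed JHT mice will give about the same strong response as singly dosed JHT mice. If we later wanted to establish antibody as the cause without assuming it, we would transfer immune serum into naive mice and look for the same suppression.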